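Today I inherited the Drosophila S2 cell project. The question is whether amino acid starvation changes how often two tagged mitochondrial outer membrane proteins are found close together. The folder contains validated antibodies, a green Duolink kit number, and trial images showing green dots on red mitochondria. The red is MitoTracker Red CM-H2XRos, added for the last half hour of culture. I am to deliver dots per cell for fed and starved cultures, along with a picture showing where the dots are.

Images like these come from dyeing living cells, fixing them, and then amplifying a spot where two antibody probes lie close together. Every dot in the folder therefore formed in a dye-loaded cell, and this dye can lower PLA counts. Starvation may alter membrane potential and hence uptake, so I cannot assume both groups would lose equally.

I will plate duplicate coverslips from each culture. One gets no MitoTracker, and neither do my antibody-omission and untagged-cell controls. Its partner gets 500 nM for 30 minutes. All go through fixation and PLA together.

My numbers will come only from undyed cells, as spots divided by nuclei in projected whole-cell stacks, with one control-based threshold. The dyed partners will supply single-plane overlays and mitochondrial volume, though I will use immunofluorescence for content if potential differs. If starvation changes content, I will also divide mean counts by mean content.

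The evidence is slim, and I do not know the loss in fly cells. Identically imaged stained and unstained coverslips, both fed and starved, would tell me.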